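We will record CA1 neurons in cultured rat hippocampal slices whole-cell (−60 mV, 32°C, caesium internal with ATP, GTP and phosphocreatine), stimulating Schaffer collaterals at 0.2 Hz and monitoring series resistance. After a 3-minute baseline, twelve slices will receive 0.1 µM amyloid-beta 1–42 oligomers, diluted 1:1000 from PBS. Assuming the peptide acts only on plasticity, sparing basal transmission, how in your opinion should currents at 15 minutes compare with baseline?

Each cell serves as its own control, with no vehicle group, so any effect of the carrier or of whole-cell rundown would be counted as an effect of the peptide. Either would have to shift currents appreciably within about 18 minutes to alter the prediction.

The carrier is only PBS at 0.1% of the bath, which makes a negligible difference to its ions, pH and osmolarity. Rundown should also be small, because AMPA currents usually hold well over this period with ATP, GTP and phosphocreatine in the pipette, and series resistance monitoring will identify deteriorating access. Dialysis does wash out the ability to induce LTP fairly quickly, but basal transmission is much more durable. Stimulation at 0.2 Hz with the cell held at −60 mV is a test protocol and should not itself induce appreciable plasticity.

If the peptide acts only on plasticity, currents at 15 minutes should therefore remain close to 100% of baseline. Individual cells will wander up or down, but the mean of twelve slices should show no substantial depression.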